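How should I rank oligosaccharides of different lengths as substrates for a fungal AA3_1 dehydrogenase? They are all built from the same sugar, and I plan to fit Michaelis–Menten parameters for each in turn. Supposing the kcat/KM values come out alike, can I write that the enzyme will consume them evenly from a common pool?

You could end up reporting even consumption for an enzyme that has a clear preference. TmXdhA favors longer chains in mixtures more than its constants predict, even where separate time courses look alike. That is established for this one enzyme on linear chains of two to four residues, so test yours. Under your conversion conditions, run an equimolar pool beside each sugar alone, in triplicate. Follow every sugar and its acid by calibrated chromatography. Take your ranking from the pool while it is partly converted, before completion hides the differences.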